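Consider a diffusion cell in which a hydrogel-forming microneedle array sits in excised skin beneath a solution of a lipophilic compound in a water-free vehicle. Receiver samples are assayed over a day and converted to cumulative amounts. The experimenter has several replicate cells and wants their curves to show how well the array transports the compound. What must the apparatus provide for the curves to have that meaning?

Transport requires swollen hydrogel. In a vehicle like PEG 400, swelling requires water from skin, and therefore continued insertion. If a fraction p of arrays stay in and each delivers Q, while the rest lift early, then, neglecting passive permeation:

Mean delivery ≈ p × Q.

The mean measures Q only when p approaches one. A loose permeable weight cannot ensure this, so the restraint should be rigid and clamped. Liquid must reach the backing, so the restraint needs openings. The hydrogel expands, so it needs clearance.

These requirements give the assembly. Secure skin below a 0.5 mm spacer ring and press the array in for 30 seconds over dental wax. Stack an open steel grid and the donor above it, and clamp them to the receiver. Afterwards, introduce about 1 mL of liquid, seal, and sample by 15 minutes under sink conditions.

Needle-free cells test whether passive permeation is negligible, and finding every array swollen and embedded supports the assumption about p. Failure rates are not established, so verify the clearance in a pilot.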